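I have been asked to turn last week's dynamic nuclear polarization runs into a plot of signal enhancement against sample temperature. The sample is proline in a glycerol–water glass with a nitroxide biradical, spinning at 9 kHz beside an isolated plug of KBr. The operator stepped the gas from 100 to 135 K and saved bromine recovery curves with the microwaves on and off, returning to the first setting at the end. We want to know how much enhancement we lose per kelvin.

Bromine relaxation in KBr becomes a more sensitive thermometer as it gets colder. Its T1 changes by nearly 2.5% per kelvin at 100 K and about 1.4% at 150 K, compared with just 0.5% at room temperature.

That last figure is why warm MAS calibrations deserve suspicion. A slight error there is worth several kelvin, the rotor may be hotter than the relation's 296 K ceiling, and a plausible span can be far too wide. For such data I would want the KBr shift as well, with methanol or water against DSS as referee.

Our gas never went above 135 K. Even allowing a few tens of kelvin for microwaves and friction, the sample stays on the steep, calibrated part of the curve, where being 2% off in T1 means only a kelvin or two at worst. I will use T1 in the ordinary way.

First, I will integrate the bromine centreband at every delay, fit an exponential recovery and look over the residuals.

Next, I will find the temperature in kelvin that satisfies T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶, with T1 in seconds. To test my script, I will enter 0.69 s, which should return about 100 K.

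Then I will pair each enhancement with its microwave-on temperature, since that is the condition under which the enhanced signal arose. The microwave-off value will go alongside it to show how much the irradiation warms the rotor.

After that, I will plot the points with error bars and extract the loss per kelvin, quoting local slopes if the plot curves.

Finally, since labs report varying success with KBr, I will check our reproducibility using the operator's return to the first setting. The caption will give that difference and identify ⁷⁹Br T1 as the thermometer.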